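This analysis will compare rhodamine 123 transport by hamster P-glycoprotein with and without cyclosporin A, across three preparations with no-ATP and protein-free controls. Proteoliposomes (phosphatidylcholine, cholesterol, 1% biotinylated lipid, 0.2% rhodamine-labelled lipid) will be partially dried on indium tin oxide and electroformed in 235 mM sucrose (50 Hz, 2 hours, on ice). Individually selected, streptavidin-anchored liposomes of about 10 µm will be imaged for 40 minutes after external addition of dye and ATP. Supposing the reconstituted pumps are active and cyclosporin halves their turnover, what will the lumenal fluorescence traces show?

Let's start with direction. The familiar rhodamine assay uses cells, where P-glycoprotein exports dye and inhibition makes them brighter. Here ATP is outside, so we power only pumps with their nucleotide-binding domains facing the bath. These move dye into the lumen, and inhibition should slow brightening. Oppositely oriented pumps stay idle.

Next, we need fluorescence to follow lumenal concentration. In small liposomes, membrane binding and self-quenching can dominate the signal. A 10 µm vesicle has far less membrane per volume, and we can measure its centre confocally, so at the usual low dye concentrations this should work. The rhodamine lipid could bleed into the dye channel, but the usual red label is spectrally separable and sits at the rim. A frame taken before dye addition will reveal any small offset.

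We also have passive entry, which cyclosporin's effect on turnover won't halve. It would hide the comparison only if it swamped pumping, and the no-ATP and protein-free controls measure that contribution. The no-ATP vesicles are the better baseline because they share any leakiness from reconstitution.

So we expect lumenal fluorescence to rise fastest with ATP, more slowly with ATP plus cyclosporin, and slowest in the controls. After subtracting the no-ATP slope and allowing for radius, the initial rate with cyclosporin should average about half the uninhibited rate, while the raw slope falls by less than half. Individual vesicles will vary with pump number, and traces may flatten as back-leak grows, so we should compare early slopes rather than 40-minute endpoints.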